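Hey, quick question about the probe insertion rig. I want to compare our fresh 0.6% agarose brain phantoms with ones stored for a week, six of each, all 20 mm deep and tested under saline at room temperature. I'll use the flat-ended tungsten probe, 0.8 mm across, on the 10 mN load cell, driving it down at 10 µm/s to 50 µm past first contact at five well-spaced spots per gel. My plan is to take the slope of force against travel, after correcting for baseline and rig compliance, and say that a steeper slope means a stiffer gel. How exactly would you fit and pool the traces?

Will there be enough force to measure? For a flat circular punch, the slope equals diameter times Young's modulus, divided by one minus Poisson's ratio squared. I'll assume a modulus near 10 kPa. That gives about 10 µN per µm, or 0.5 mN at full travel. A 10 mN cell should resolve that comfortably.

Could the probe puncture the gel or feel the dish? I doubt it. The travel is only about 6% of the probe diameter. The gel is fifty probe radii deep. A flat tip also keeps its contact area constant, so I expect a nearly straight trace once it seats.

What about the saline? The buoyancy change over 50 µm is about a quarter of a micronewton. The meniscus pulls harder, but it mostly adds an offset and a small slope. Your baseline correction should handle both.

Does relaxation spoil the comparison? Agarose can relax and shed some water during a five second push. But both groups share the same speed and geometry. I would simply call the result stiffness at 10 µm/s.

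So how would I fit each trace? I would fit a line to the submerged approach and subtract it throughout. Next I would subtract force times rig compliance from the travel. Then I would regress force on corrected depth from 15 to 45 µm, leaving the intercept free. That window should skip seating, and it makes the exact contact point unimportant. I would keep it the same for every trace.

What counts as a replicate? The gel does. I would average its five slopes, leaving six values per group. I would plot all twelve and compare groups with Welch's t test. I would report the difference with its 95% confidence interval.

I see no good reason to change the plan. Go ahead, and read a steeper slope as a stiffer gel.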